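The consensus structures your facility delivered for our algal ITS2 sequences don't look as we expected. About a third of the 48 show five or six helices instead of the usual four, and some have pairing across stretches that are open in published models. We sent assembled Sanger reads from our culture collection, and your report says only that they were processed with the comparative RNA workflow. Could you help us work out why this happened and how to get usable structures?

The likeliest cause is that the sequences were folded with flanking 5.8S and 28S still attached. Assembled Sanger reads normally include these, and they can form extra helices or pair into ITS2. The report doesn't establish whether they were trimmed, so that needs confirming from the run files.

The quickest check is to compare the delivered sequences with your submissions and locate the extra helices. If they involve the ends, delimit ITS2 with the ITS2 Database annotation tool or ITSx, then refold three affected sequences and three good ones. Keeping about 25 bases of each flank helps verify the boundaries, but these form the 5.8S/28S stem, which can itself look like a fifth helix.

If the boundaries are right, I'd next suspect how sequences were grouped. ITS2 aligns poorly across distant algae, so a shared consensus can impose the wrong pairs, while nearly identical sequences give little evidence against spurious ones. If the workflow used a pairwise stochastic grammar trained on diverged sequences, strains with identical ITS2 (and possibly nearly identical ones) may even gain extra pairs, probably because the model takes conservation as a sign of pairing, even in loops. We can check by folding those sequences alone and seeing whether the stretches reopen.

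See whether the odd structures cluster by genus, sit in gappy alignments or had almost identical partners. If so, refold within related groups with some sequence variation, using LocARNA, or transfer a close relative's published structure by homology modelling in the ITS2 Database. Around 75% transfer for each helix is a usual threshold. This is also the best fallback for the closed loops, since folding programs often pair stretches that curated models leave open. With no template and only identical partners, fold the sequence alone.

For any remaining oddities, inspect the chromatograms for double peaks from mixed ITS copies, and use BLAST to check orientation and identity. Mixed reads may need cloning. Some differences may be real, as branched or additional helices occur in certain algae. I'd keep those supported by compensatory changes, provided the usual landmarks remain, particularly the pyrimidine mismatch in helix II and the conserved motif on the 5′ side of helix III.

Please send us the affected sample IDs, their taxa, your primers and the published models, so we can check the trimming and grouping against them.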